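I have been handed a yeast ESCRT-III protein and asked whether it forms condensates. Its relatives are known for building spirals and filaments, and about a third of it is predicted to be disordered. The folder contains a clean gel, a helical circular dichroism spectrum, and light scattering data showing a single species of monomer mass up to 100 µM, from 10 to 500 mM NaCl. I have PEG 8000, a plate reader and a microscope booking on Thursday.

The family name makes me pause. When a protein purifies as stable rings or filaments, its flexible regions can be locked into the assembly, and crowder may just clump the oligomers. That calls for dissociating them with urea beforehand and keeping urea in the sample. But this preparation has the mass of a monomer across the protein and salt concentrations I intend to use. Its subunits are already free. Urea would only weaken the interactions I am looking for, and I have no need for an assembly-defective mutant. The ordinary assay is right.

First, I will prepare 60 µM protein in 20 mM HEPES at pH 7.6 with 100 mM NaCl. Mixing that with an equal volume of 20% (w/v) PEG 8000 in the same buffer and salt gives 30 µM protein and 10% PEG.

Second, I will set up protein without PEG and a PEG blank without protein, so that I know what each contributes.

Third, I will leave everything at room temperature, read turbidity at 350 nm after five minutes, and take differential interference contrast images after fifteen. Both aggregates and droplets make a sample cloudy, so the images will decide how I score each well.

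Fourth, I will run twofold protein dilutions against NaCl from 10 to 500 mM, holding PEG constant, to find where any droplets appear and disappear.

Fifth, if I see spheres, I will watch for fusion and wetting of the glass, and measure photobleaching recovery if labeled protein is available. A round object can still be a gel.

If I see only clumps or clear solution, I will report that the protein did not form droplets under these conditions. If I see droplets, I will report a capacity to condense under crowding, leaving its behavior in yeast for separate experiments.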